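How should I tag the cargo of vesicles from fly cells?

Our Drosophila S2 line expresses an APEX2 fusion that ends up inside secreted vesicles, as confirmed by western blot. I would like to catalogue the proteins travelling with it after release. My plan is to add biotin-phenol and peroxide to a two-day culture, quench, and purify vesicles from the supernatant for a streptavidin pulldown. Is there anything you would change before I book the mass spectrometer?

Pellet the vesicles first and label them afterwards. Reagents added to the culture can biotinylate cells while leaving fusion-containing vesicles blank, possibly because the vesicles are so dilute. Later purification won't recover the signal.

Clear the untreated medium, concentrate it about tenfold by ultrafiltration, and precipitate with polymer. Give the undisturbed, unlysed pellet 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute. Quench before lysing.

Support for this is qualitative and comes from human cells, so check that your pellet's streptavidin smear clearly exceeds a no-peroxide control.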